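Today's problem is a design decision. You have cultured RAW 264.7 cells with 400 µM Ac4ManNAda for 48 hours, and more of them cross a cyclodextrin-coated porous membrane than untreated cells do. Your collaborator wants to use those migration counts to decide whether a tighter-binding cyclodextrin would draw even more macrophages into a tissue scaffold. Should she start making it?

She should first take the cyclodextrin away. Adamantane labeling itself raises CD11b and pushes CD86, F-actin and migration to roughly lipopolysaccharide levels, without nitric oxide. Her cells may simply be activated.

Have her split one labeled batch and calculate coated minus uncoated membrane crossings, checking that amantadine preblocking narrows the gap. Only that gap supports pursuing a better host. She should also test soluble adamantanes, which partly reproduce the activation, and ManNAc, which should not. The evidence covers just one cell line, so those controls must accompany any change of cells.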